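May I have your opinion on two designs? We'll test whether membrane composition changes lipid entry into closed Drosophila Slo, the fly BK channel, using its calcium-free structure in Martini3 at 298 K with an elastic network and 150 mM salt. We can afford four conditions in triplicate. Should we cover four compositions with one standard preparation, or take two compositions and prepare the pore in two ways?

The broad survey stakes everything on one preparation of a protein with little freedom to relax. When a model can't move between states unaided, the way you build it selects the state, and every comparison inherits that selection.

The choice that matters here is probably whether the cavity holds water. Calcium-free BK usually dewets in atomistic simulations, but can stay wet in Martini3, perhaps because the network keeps it from narrowing. The wet pore takes up little lipid and distinguishes POPC from POPE:POPS, whereas the dry pore takes up much more and scarcely distinguishes them. I can only suspect this of the fly channel, but four wet systems could understate entry and exaggerate the importance of composition.

Choose the second design, making one preparation wet and the other dry. Strip the cavity water from the latter and exclude it with a spherical restraint on water alone, tuning from a radius of 1.1 nm. Give both preparations backbone restraints of about 1 kJ/mol/nm² and tens of microseconds of sampling. Count water, headgroups and tails, and report whether the difference between membranes persists when the pore is dry.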